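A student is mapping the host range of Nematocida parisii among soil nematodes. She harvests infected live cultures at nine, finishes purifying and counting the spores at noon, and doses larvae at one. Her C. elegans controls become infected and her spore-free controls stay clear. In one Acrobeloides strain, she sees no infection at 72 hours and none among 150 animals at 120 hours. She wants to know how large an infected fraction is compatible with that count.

Each animal's infection probability, p, depends on both host and inoculum. Storage at −80°C can push p toward zero in a marginal host while a permissive control still passes, making a fresh repeat necessary. Her spores were used an hour after purification, so the ordinary calculation suffices.

For n independent animals, the chance of no infections is (1 − p)^n, approximately exp(−np). Setting this to 0.05 gives p ≈ 3/n. She reports no infection detected, with a 95% upper bound of about 3/150, or 2%, for this strain and inoculum.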